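A component supplied far above its natural level can erase the difference an experiment is meant to detect. The receptor P2Y1, for example, recruits the protein arrestin when stimulated. In excess, its spontaneously active copies recruit so much beforehand that adding a stimulating drug may appear to do nothing at all.

Likewise, an improved cancer vaccine antigen can tie with the original in mice when both are delivered by a potent vector, yet win as low-dose mRNA. Possibly each cell receiving the vector makes enough antigen to disguise the poorer design.

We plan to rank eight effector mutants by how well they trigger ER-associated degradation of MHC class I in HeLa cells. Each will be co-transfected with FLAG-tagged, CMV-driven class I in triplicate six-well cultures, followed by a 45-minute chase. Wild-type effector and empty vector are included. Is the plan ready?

The ranking rests on a heavily produced protein, and such excess tends to compress differences. Class I is the counterpart of the receptor and the antigen, so good and poor effectors may tie, and important residues be dismissed.

The plan needs changing. Abundant effector can bind CMV-driven substrate yet leave it largely intact, probably because endogenous disposal factors are overwhelmed. Reclone class I under the weaker SFFV U3 promoter, since diluting the CMV plasmid can leave individual cells overloaded. Titrate 50 to 500 ng per well at constant total DNA, and fix the lowest reliably measurable level before adjusting the effector dose.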